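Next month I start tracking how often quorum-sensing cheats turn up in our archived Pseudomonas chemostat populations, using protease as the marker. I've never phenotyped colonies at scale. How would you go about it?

Plate for single colonies, then stamp them onto skim milk agar in 96-well format. Assuming this is P. aeruginosa, lasR cheats give little or no halo.

Dilute straight from the frozen stocks onto LB agar, since regrowth in broth can shift frequencies. Pick about 90 colonies per sample into 150 µl LB, taking everything in a premarked sector to avoid bias. Use the remaining wells for the ancestor, a known lasR mutant and blanks. Grow overnight, stamp with a pin replicator, then add glycerol to 20% and freeze the plate.

Use quarter-strength LB agar with 2% skim milk powder, sterilising the milk separately and pouring equal volumes. Incubate at 37°C and photograph against black at about 16 and 24 hours. Score halos as normal, reduced or absent, recording poor growth separately. Practise on known mixtures first, and drop to 48 or 24 spots per plate if neighbouring halos hide the negatives. If you retest doubtful colonies using culture supernatants, use casein and Elastin-Congo Red, with the ancestor alongside. Hide powder azure can make some lasR mutants look normal, even when it works on your control strains.

Ninety colonies gives at worst about ±10 percentage points, while you need about 300 for a 95% chance of catching a cheat present at 1%.

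Protease loss alone doesn't establish a quorum-sensing defect, so check a subset for poor growth on adenosine as sole carbon source, and sequence lasR. To call them cheats, show that representatives gain on the ancestor when rare under your chemostat conditions.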